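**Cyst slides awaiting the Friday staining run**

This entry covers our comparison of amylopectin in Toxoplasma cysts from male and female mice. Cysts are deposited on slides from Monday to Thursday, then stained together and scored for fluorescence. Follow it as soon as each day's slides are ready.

1. Cover the cysts with 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, to support strong periodic acid–Schiff fluorescence.
2. Hold them in PBS at 4 °C. Unlike soluble glycogen, amylopectin granules do not dissolve in water.
3. Do not substitute fixation and storage in −20 °C methanol. Trends remain, but the fainter signal understates reserves. This evidence is qualitative, so compare sister slides if you need the size of the loss.
4. Preserve every day's slides identically, because a handling difference could pass for a sex difference.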